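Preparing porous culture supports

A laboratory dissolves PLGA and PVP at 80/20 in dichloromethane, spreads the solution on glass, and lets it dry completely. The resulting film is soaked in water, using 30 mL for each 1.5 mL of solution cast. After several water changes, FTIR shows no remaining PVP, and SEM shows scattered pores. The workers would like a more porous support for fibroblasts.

Raise the PVP fraction in steps, keep the film thickness and drying conditions constant, and check each leached film by SEM. Bath proportions need attention when liquid PLGA/PVP droplets harden in water, where micron-scale pores at 80/20 are favored by about 2–2.5% oil, just above solvent saturation. This film is already dry when it meets water, so the bath cannot affect how it hardened. The water simply extracts PVP, and FTIR indicates that it has done so. Adjusting the blend is the right next step.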